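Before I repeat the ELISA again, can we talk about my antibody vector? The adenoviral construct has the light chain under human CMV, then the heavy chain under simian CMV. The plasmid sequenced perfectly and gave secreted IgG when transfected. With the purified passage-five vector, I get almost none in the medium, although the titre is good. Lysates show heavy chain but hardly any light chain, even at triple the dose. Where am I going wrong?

Your vector has most likely deleted the light chain during amplification, so hold off on the ELISA. Human and simian CMV promoters share enough sequence to recombine when in the same orientation, leaving one hybrid promoter driving heavy chain. That virus titres normally, but unpaired heavy chain stays in the ER.

1. PCR from upstream of human CMV into the heavy chain, comparing plasmid, earliest harvest and passage five. Sequence any shorter product to confirm the junction.
2. Measure light and heavy chain copies by qPCR or ddPCR, since ordinary PCR exaggerates deletions. Intact virus gives 1:1.
3. If the genome is intact, check light chain mRNA and sequence that cassette for the less likely possibilities of poor transcription or a mutation.

For a lasting fix, I'd replace one promoter with EF1α, use different polyA signals, and keep the genome below 105% of wild-type length. Avoid CAG, which contains the CMV enhancer. If space is tight, use one promoter with the chains joined by furin-2A.

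If you need material sooner, plaque-purify from the earliest harvest, screen about ten plaques for both genes and secreted IgG, and amplify for only two or three rounds. The deletion can recur, so check the gene ratio in each prep, and don't seed anything from passage five.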